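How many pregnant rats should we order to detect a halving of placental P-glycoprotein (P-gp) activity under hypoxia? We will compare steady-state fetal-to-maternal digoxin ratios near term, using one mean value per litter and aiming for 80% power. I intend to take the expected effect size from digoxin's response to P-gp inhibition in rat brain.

**Best answer:** People will warn you that littermates aren't independent, but your litter means handle that. Look instead at the effect size, which comes from a tissue with different architecture. When a barrier has a channel skirting its pump, the signal shrinks, and a calculation that ignores this calls for too few animals.

In mice, digoxin barely registers placental P-gp, probably because this narrow, poorly permeable molecule travels through gap junctions between the two syncytial layers flanking the pump. Rats have the same coupled layers, so I suspect that your study would be underpowered and miss a real loss.

Before ordering, pilot bulky, lipophilic paclitaxel beside digoxin, with and without thorough P-gp inhibition. Infuse to a plateau and correct for maternal and fetal protein binding, measured by equilibrium dialysis in each group. Paclitaxel should give the larger fold rise, R. Halving activity then predicts a fold change of R/[1 + 0.5(R − 1)]. Calculate your numbers from that and the pilot's variation between litters.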